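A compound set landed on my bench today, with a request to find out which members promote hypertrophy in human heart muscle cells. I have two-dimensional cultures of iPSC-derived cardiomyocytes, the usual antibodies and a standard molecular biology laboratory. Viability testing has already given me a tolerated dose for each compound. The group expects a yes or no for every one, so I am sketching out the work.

Most people would stain first, look for bigger or proBNP-positive cells, and confirm whatever stood out. That order would cost me the moderate actives. At 10x, these cells can look untreated despite a severalfold rise in NPPA or NPPB, and even endothelin-1 need not enlarge them. Anything I discarded at that stage would never be tested again.

So every compound gets qPCR for both genes. I need cells past day 30, a 24-hour serum-free exposure and ideally five differentiations, each counted once. Besides vehicle and 100 nM endothelin-1, I want 10 nM bryostatin-1 as a test of sensitivity.

My ΔCq will be each gene's Cq less the average for ACTB and 18S, and induction will be 2^(ΔCq vehicle − ΔCq treated). Vehicle noise will set the hit line. A "no" requires two working controls and both upper confidence bounds beneath that line, with doubtful cases rerun. A "yes" will mean hypertrophy-associated signaling only.

Little is known about how much lines differ, so I will also image the bryostatin-1 wells to learn what my microscope can catch.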